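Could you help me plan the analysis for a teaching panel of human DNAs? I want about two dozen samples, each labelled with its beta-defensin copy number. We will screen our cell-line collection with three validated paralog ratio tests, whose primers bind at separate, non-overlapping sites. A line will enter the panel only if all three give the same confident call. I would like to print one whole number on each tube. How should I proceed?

Your design supports a whole number on each tube.

The time to hesitate is when a count rests on one primer pair. A variant at its binding site can keep one copy from amplifying, and repeats then agree on a number that is one too low. You are requiring agreement among three tests that bind in different places. A variant under one primer leaves the other two tests counting that copy, so it would produce a disagreement and the line would never enter your panel.

Here is how I would run it.

1. Measure the concentration of each DNA and dilute it to the input specified for your assays.
2. Set up all three tests, each with a no-template control and reference DNAs of known copy number spanning your expected range. Standards of 2, 4, 6 and 8 copies would suit.
3. Separate the products and inspect the traces. Repeat reactions with weak or saturated peaks, and reject any run whose controls fail.
4. Divide the test peak by the reference peak for each reaction. Convert that ratio to copy number using the calibration for that assay on that run.
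5. Call the integer separately for each test, applying your normal confidence filter. Compare the calls before any averaging, since your entry rule depends on three individual answers.
6. Admit the lines with three matching confident calls. Set the others aside, and continue screening until you have the range of copy numbers you want for teaching.
7. Keep the three underlying values, the run dates and the DNA batch in the panel's records.

There is no need to add another assay for the accepted lines or to qualify their labels. When all three tests call four, print "4 copies" and put the tube in the panel.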